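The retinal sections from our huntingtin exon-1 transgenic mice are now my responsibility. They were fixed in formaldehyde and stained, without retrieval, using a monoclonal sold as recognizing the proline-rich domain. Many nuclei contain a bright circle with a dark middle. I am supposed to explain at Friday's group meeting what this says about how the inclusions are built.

Every circle comes from a single clone, and "proline-rich domain" covers several epitopes. Antibodies to its mixed segment tend to outline inclusions, whereas those to its pure proline repeats can fill them. I will confirm our epitope, then apply one of each kind together, from different hosts, still without retrieval, with nontransgenic retina as a control. Then I will compare intensity traces across each inclusion. One signal filling the other's circle would argue against an antibody-proof core and for unequal epitope availability. Until then, I can claim only rim detection of our epitope.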